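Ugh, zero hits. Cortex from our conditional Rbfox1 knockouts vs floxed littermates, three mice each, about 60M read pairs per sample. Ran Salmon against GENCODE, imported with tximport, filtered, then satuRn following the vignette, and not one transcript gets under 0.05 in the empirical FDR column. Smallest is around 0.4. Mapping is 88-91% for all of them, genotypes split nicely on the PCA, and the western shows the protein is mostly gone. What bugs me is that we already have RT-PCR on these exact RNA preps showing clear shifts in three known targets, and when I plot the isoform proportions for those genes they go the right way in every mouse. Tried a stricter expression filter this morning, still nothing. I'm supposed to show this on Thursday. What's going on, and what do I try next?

My best bet is that satuRn's empirical correction is swallowing real signal. With three mice per group it often detects little, so zero hits doesn't contradict your RT-PCR. It re-estimates the null from your data, assuming that most transcripts don't change. With a regulator with many targets, that null can come out too wide, and stricter filtering won't generally fix it.

Look first at the pval and regular_FDR columns for your three known targets, and rerun testDTU with diagplot1 and diagplot2 set to TRUE. If the targets rank near the top and the fitted null is much wider than a standard normal, that's your explanation.

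The regular FDR can be too liberal, so switch to diffSplice in edgeR 4.6 or later, which usually has more power at this size. Rerun Salmon with --numGibbsSamples 100 if you lack resamples, import with catchSalmon, and divide the counts by the Overdispersion column to correct for ambiguous reads. Keep transcripts with at least 10 counts and 10% of their gene in three samples, then run normLibSizes, glmQLFit, diffSplice with gene IDs, and topSplice. DEXSeq on the divided counts with stageR is a fallback, though its transcript calls can be liberal. Keep satuRn on raw counts, as division can worsen its ranking.

These gains don't hold everywhere, so check that your targets come through. You can also run the nine distinct mixed-label three versus three splits, which should give far fewer hits than the real labels.

If the targets have poor raw p-values too, check the setup. Make sure the sample table matches the count columns, the contrast really is knockout minus control, and the relevant isoforms survived filtering. Add litter or sex if either explains a leading PC and is balanced across genotypes.

If that's all sound, the likely limit is transcript-level power. Rbfox1 largely regulates cassette exons, and one exon's change gets spread over several similar transcripts, then diluted by cells that Cre didn't reach. Align with STAR and run rMATS, taking FDR below 0.05, an inclusion change of at least 0.1, and about 20 junction reads per sample. I'd start the alignments today regardless, as this may be your best analysis. Rbfox motif enrichment downstream of exons that lose inclusion would be good independent support.

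For Thursday, show the western, the RT-PCR beside the per-mouse proportions, and the diffSplice or rMATS results. Mention that satuRn's empirical FDR gave no hits, and label anything resting only on regular FDR as provisional.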